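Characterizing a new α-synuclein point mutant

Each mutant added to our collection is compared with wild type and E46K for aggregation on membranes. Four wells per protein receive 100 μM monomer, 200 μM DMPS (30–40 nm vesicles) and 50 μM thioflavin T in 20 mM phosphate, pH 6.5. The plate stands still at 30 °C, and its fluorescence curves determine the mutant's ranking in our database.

1. Run for at least 400 h, on a 600 h program with 20-minute intervals. This is the essential step, because mutants that seem stalled for 200–300 h can later reach 50 times the wild-type signal or more.

2. Use foil, nonbinding wells and 0.01% sodium azide to limit evaporation, adsorption and microbial growth.

3. Keep plateaued wild type under 1% of the detector maximum, since saturation mimics completion.

4. Measure circular dichroism initially, then pair it with electron microscopy on reserve wells at 200, 400 and 600 h. Level fluorescence does not guarantee stable structure.

5. Finish between 400 and 600 h only if every protein has risen and settled. Our unvalidated criterion is 100 h in which each well's 12 h medians span under 5% of its overall rise. Otherwise, extend or enter "still rising" or "not detected."

6. Log all transition midpoints and heights, with rankings at several shared times, because the order can flip. Heights do not indicate yield.

7. Check late increases against another protein batch, the 218 nm β-sheet signal and micrographs to distinguish fibrils from artifacts.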